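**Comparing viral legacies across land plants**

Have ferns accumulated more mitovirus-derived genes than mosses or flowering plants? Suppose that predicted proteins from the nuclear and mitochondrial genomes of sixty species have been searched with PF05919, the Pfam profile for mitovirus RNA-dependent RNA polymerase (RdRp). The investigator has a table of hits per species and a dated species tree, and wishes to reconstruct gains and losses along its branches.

Raw counts may chiefly track maturases, because PF05919's source alignment has included these reverse transcriptase (RT) relatives. Even strong matches can therefore be nonviral.

Correct the table before modelling it. Infer a phylogeny of the source alignment, label its RdRp and RT groups from characterized members, and, if both are present, train one profile per group. Rescore all plant hits, subtracting the RT bit score from the RdRp bit score. Carry only clearly positive cases into validation, and reconstruct gains and losses from the validated counts.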